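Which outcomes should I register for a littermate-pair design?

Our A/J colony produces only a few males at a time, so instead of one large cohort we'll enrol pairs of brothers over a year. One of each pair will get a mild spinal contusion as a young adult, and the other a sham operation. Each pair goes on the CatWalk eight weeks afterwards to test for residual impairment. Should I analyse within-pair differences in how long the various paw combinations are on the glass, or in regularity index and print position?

Register the paw combinations, specifically girdle support and four-paw support. Girdle support is time spent on the two forepaws alone or the two hindpaws alone. Both measures detect the lasting effect of mild contusion in A/J males, whereas regularity and print position can leave an impaired mouse looking recovered.

Pairing helps with litter and testing-day variation, but the sham brother still walks like an A/J. Expect him to have abnormal print positions and regularity around 50%, where a C57BL/6 sham would reach 80–90%. This probably hides what injury does to print position, and may do so for regularity.

Here is how to set it up:

1. Before operating, record a few males for at least three continuous crossings each, with speeds. Include some C57BL/6 mice if available. Repeat this in shams at week eight.
2. Confirm that prints are detected and labelled correctly. Poor scores confined to slow runs point to speed, while poor scores at matched speeds point to the strain's own gait.
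3. Test both brothers in the same session, again collecting at least three continuous crossings, and have blinded observers score them on the Basso Mouse Scale.
4. Average each support measure within each mouse and calculate injured minus sham for every pair. Keep the brother as the reference, since even your controls would seem injured against another strain's norms.
5. For each measure, fit the individual runs with surgery and speed as fixed effects, and pair and mouse as random effects. Support could change through weight redistribution or through slower walking, so report whether the difference remains after adjustment.
6. List regularity and print position as secondary outcomes, and read any null result beside the Basso scores, which you should expect to stay below normal after injury.

Put both support measures down as primary before you enrol the first pair.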